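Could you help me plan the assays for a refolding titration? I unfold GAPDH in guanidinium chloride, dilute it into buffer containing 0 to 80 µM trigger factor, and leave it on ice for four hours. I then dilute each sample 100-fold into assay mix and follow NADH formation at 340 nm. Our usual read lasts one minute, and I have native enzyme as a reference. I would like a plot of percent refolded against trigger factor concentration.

Plan on much longer reads, and take each yield from the steepest linear part of its trace. GAPDH subunits can become nearly native while bound to trigger factor, but they are inactive until they assemble. Your top sample carries 0.8 µM chaperone into the cuvette, enough for rebinding to delay assembly. This lag grows with chaperone concentration and can exceed ten minutes, so a one-minute read could make trigger factor seem to prevent folding.

1. Run the 80 µM sample first, reading every 10–15 seconds until the slope stops rising. Try 30–60 minutes, although that duration is only a starting guess.
2. Assay the series with identical enzyme concentrations and dilutions, because assembly depends on concentration. Include a blank and an equal amount of native enzyme. Supply enough substrate to outlast the lag, and start reading immediately.
3. Slide a window along each trace, making it wide enough to smooth the noise, and fit the steepest sustained straight segment. Expect it early for native enzyme and later with more chaperone.
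4. Using those slopes, calculate yield (%) = 100 × (sample − blank)/(native − blank).
5. Report the lag separately, as the time at which the fitted line crosses the starting absorbance.
6. Extend any run that is still accelerating. If substrate loss or product buildup intervenes, call that yield a lower bound.

Check that the lag lengthens with more chaperone and shortens with more enzyme at a fixed chaperone ratio. Activation should also be much faster than refolding from denaturant, which takes over an hour. Otherwise, late slopes may include fresh folding. Protease resistance can test whether the bound subunits are nearly native.

Your plot will count both active enzyme and subunits ready to assemble. It may still dip at large chaperone excess, and delayed assembly is not known to explain all of that decline.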